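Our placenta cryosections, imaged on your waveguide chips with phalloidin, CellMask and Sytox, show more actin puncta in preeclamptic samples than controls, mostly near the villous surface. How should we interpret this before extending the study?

First rule out a staining artefact. On waveguide chips, combining phalloidin with CellMask can leave dense bright spots of actin label on the surface, where excitation is strongest, inflating counts. If your stains shared a section, treat scattered dense spots as probable artefacts and exclude them, especially if they also appear on bare waveguide. Actin that follows the brush border remains interpretable.

The mechanism and size of the bias are uncertain, so don't assume it affects both groups equally. The quickest useful check is to stain adjacent sections from three or four placentas per group in one batch, on separate chips, with phalloidin and Sytox, with and without CellMask. Image them with identical settings.

If the excess persists without CellMask, it is a plausible sign of an altered syncytiotrophoblast brush border, since microvillous damage and vesicle shedding both occur in preeclampsia. I would then work through these explanations:

- The puncta may be shortened or clumped microvilli, or blebs. These should associate with ezrin immunostaining. Placental alkaline phosphatase would confirm syncytial origin, while CD41 would reveal adherent platelets, which are also rich in actin.
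- Collection may differ between groups. Preeclamptic placentas are often delivered earlier and by caesarean, and the surface deteriorates with delayed fixation. Check counts against gestational age, labour and time to fixation.
- Section geometry can turn a continuous border into dots. Oblique cuts show microvilli as spots, and the evanescent field reaches only about 100 to 200 nm, so uneven contact breaks up the signal. Matching gaps in other channels suggest lifting.
- Dye aggregates or autofluorescence can mimic puncta. Check bare waveguide and an unstained section, and spin the dyes before use.

A difference that also survives confocal imaging on coverslips is unlikely to be a chip artefact. If the structures remain ambiguous, electron microscopy is the best way to resolve them.

Recount blind on sections without CellMask, using fixed detection settings on mode-averaged images, and report puncta per length of villous surface within a set band, such as 2 µm. Treat each placenta as one replicate, since many fields from one patient can create false significance.

If the difference holds, use the variation between placentas to size the larger study, keeping CellMask on separate chips. Sample three or four sites per placenta, fix within about 30 minutes, match for gestation and delivery mode, and analyse early and late onset disease separately.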